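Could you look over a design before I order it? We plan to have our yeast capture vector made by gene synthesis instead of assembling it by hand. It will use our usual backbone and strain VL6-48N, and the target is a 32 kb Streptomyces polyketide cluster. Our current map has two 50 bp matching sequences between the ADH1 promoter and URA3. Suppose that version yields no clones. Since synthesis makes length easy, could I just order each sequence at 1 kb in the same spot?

Order the longer sequences, but move them. That spot tolerates only about 130 bp in total, so filling it would spoil your selection against empty vector.

Specify left arm, ADH1 promoter, short PmeI linker, URA3, right arm. The site must be unique and the backbone free of URA3. Each 1 kb arm should match a cluster boundary on the same genomic restriction fragment, in genomic order and orientation.

Cut with PmeI and transform spheroplasts with 0.1–0.2 µg of vector and 2–4 µg of digested genomic DNA. Select for the backbone marker on 1 mg/ml 5-fluoroorotic acid. Reclosed vector expresses URA3 and kills its host, whereas capture removes the cassette.

Is success guaranteed? You can rely on long arms and counter-selection working together. Getting mostly correct clones where hooks fail is known for closely related Streptomyces clusters in one strain and vector family. For an unrelated cluster, you can compare correct clones from equal amounts of both vectors, sharing spheroplasts, digest and selection. Place the order with the arms outside, and keep colonies that pass PCR for both ends and the middle.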